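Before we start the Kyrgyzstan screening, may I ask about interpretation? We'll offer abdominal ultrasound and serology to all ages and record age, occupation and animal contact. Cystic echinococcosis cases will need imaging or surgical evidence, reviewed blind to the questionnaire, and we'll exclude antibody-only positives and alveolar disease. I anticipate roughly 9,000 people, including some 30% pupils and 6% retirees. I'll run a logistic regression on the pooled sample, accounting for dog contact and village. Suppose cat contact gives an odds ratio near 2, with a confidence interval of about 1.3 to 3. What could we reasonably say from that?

The first thing I would consider is whether cat contact stands in for being old or retired. Cysts accumulate and persist with age, and retirees might spend more time around household cats. But they are only 6% of your sample. As a rough illustration, suppose they have three times everyone else's prevalence and make up 12% of people with cat contact against 3% of those without. That would produce an odds ratio of only about 1.2. Reaching 2 would require both a much greater excess risk and cat contact heavily concentrated among retirees, which is unlikely where cats belong to multigenerational households. Pupils are a larger group, but they probably have lower prevalence and plenty of cat contact, which would tend to weaken the association. Since you record age and occupation, you can adjust for them directly, and I would expect a modest shift.

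The more important limit is biological. Cats are not effective definitive hosts of Echinococcus granulosus, so they are an implausible source of its eggs. They might carry eggs on their fur, or be commoner in households that keep sheep, slaughter at home and feed offal to dogs. Adjusting for dog contact and village captures those practices only partly, and the remainder could account for some of the association. Contact reported today may also differ from contact when infection occurred years ago.

You could reasonably say that, among those screened, cat contact was associated with about twice the odds of cystic echinococcosis after accounting for dog contact and village, with the data compatible with increases of about 30% to threefold. It is unlikely to be just an artefact of pooling retirees with everyone else. Report the age-adjusted estimate too, and describe cat contact as a risk marker, without claiming that cats transmit the infection.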